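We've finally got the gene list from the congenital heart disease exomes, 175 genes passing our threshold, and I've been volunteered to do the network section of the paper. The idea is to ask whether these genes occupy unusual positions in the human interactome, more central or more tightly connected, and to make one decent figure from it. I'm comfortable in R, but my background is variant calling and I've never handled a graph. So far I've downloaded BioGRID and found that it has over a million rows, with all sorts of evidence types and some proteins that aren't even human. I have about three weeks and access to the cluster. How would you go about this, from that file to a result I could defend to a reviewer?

I'd use igraph and compare your genes with matched random sets, since the background is what reviewers will challenge. A laptop will do.

In week one, take the BioGRID tab3 file and keep physical interactions with both organism IDs equal to 9606. Build an undirected graph on Entrez IDs, remove duplicates and self-loops with simplify(), and keep the largest component. Record the release and how many of your 175 genes map.

In week two, fix your statistics before looking: median degree and betweenness for centrality, and edges among your genes for connectivity. Calculate centralities once. Draw 10,000 sets from genes adequately covered in your exomes, matched on coding length or, for de novo hits, mutation rate. Also match on degree when testing betweenness and connectivity. Each p-value is (b + 1)/10,001, where b counts sets scoring at least as high as yours. Correct for the three tests.

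Then match on function, since chromatin regulators, say, can be well connected regardless of disease. Use annotated genes and several dozen broad GO process terms, excluding electronic and interaction-derived annotations. Genes carry multiple terms, so build 1,000 non-disease sets by random swaps, keeping those that reduce the summed squared difference from your term counts until it plateaus. Report both nulls. An effect that vanishes here is consistent with functional composition.

In week three, repeat with matching on fetal heart expression and gnomAD constraint, and on a systematic network such as HuRI or BioPlex, because well-studied genes accumulate interactions. Genes selected by the same pipeline from synonymous variants make a good negative control.

For the figure, use ggraph to draw the connected candidates, coloured by known or novel status, beside the null histograms with your observed values marked. Report fold enrichment too.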